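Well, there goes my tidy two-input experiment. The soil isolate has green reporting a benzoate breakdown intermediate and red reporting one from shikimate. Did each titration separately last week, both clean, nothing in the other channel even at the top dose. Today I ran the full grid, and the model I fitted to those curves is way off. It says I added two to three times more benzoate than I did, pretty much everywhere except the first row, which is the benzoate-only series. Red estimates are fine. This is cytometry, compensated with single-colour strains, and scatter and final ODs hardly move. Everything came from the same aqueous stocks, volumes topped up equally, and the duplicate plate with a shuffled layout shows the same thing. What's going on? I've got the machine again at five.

My bet is that shikimate catabolism amplifies the response to benzoate. A co-substrate can do that without becoming the ligand or giving any signal alone, so single titrations miss it. Benzoate usually runs through catechol and muconate, and shikimate through protocatechuate, before the branches merge in the beta-ketoadipate pathway. In Corynebacterium glutamicum that accumulates muconate, even a little of the related quinate boosts a muconate sensor, provided it can reach protocatechuate. Your isolate may differ, and either cross-regulation or a metabolic benefit could be responsible, so brighter green needn't mean more intermediate.

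For five o'clock, if induction time allows:

- Run zero, low and saturating benzoate against shikimate, including zero and extending tenfold and a hundredfold below your lowest dose, since the effect already looks saturated. An unchanged green ceiling fits a larger pool or a sensitised regulator, while a higher ceiling suggests altered expression.
- Include a strain with only the green sensor, if you have one. The boost should persist.
- Sample early and late. A gap that only opens late suggests that benzoate or its intermediate lasts longer in mixtures.
- Freeze filtered supernatants and rapidly quenched cells for HPLC or LC-MS. More intermediate supports real accumulation, while an unchanged pool points to the sensor or its expression.

If time is short, refit today's grid now. Estimate shikimate from red, then let green's EC50 or amplitude depend on it, and test the fit on the shuffled plate. Separate benzoate curves with and without shikimate may be all you need to rescue the experiment.

Later, try deleting the dehydroshikimate dehydratase (qsuB or its equivalent) to cut the route to protocatechuate. If the boost disappears, recalibrate both colours, since red may rise, or be lost if its ligand lies beyond that step.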